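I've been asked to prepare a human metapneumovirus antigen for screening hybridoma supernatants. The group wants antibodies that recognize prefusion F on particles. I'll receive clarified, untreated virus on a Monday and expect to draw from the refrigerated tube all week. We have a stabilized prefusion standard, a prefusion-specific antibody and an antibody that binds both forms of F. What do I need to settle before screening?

A hasty screen could label our best clones negative if their target has gone from the antigen. Some unfixed RSV stocks lose nearly all their prefusion F within three refrigerated days. I don't know whether metapneumovirus does, so I'll measure it.

I'll ask for unsonicated material and test it on harvest day and after one and three days at 4 °C, then at the week's end. I need a sandwich ELISA whose capture antibody blocks neither detector. For each detector, I'll multiply the standard concentration giving a linear-range absorbance by the sample's dilution factor at that absorbance. The prefusion result divided by the total result gives the share. Total F alone could hide a loss.

A low starting share means changing the harvest. If both signals drop, I'll look at antigen loss or capture. If the share holds, the refrigerator will do. If it falls, I'll screen on harvest day, or first try a formaldehyde titration around 0.05% at 25 °C for 24 hours, confirm inactivation, and keep the condition that best preserves both signals.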